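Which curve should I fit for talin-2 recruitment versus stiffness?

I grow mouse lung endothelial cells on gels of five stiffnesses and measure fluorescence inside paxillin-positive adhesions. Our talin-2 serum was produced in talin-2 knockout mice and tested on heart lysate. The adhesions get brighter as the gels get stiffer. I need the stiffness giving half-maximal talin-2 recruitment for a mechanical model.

Most people would subtract the pre-immune background and fit a saturating curve. That could give you an excellent estimate for talin-1. A talin-2 knockout can make antibodies against talin-1 despite expressing it, and both proteins gather at adhesions. Neither paxillin overlap nor serum collected before immunization separates them.

Start by blotting your endothelial cells, from soft and stiff gels, beside heart. Probe for both talins, loading about 2–8 ng of purified standards beside 25 µg of lysate and adjusting until they bracket your bands. Abundance matters because talin-2's share of the signal is roughly T/(T + rP), where T is talin-2, P is talin-1 and r is the relative reactivity toward talin-1. With T near zero, even slight cross-reaction dominates.

Blots cannot settle what binds after fixation, so also stain cells with a verified knockout or knockdown of each talin alongside controls. If talin-1 contributes, adsorb the serum against it and validate again. If talin-2 is undetectable, change to cells that express it. Fit your curve once removing talin-2 removes the staining.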